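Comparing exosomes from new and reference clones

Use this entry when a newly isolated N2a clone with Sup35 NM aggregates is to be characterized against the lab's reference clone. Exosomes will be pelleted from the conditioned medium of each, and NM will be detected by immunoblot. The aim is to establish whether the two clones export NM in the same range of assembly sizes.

1. Plan a cross-linked comparison. Preparations that look identical by SDD-AGE can differ markedly in small oligomers after cross-linking and SDS-PAGE.
2. Pellet exosomes from soluble-only NM cells too. These produce a diffuse cross-linked smear, a background that their lysate will not show.
3. Match all samples for NM, so that lanes are comparable. Record total protein, which can still be about sixfold unequal.
4. Combine 10 µL of detergent-free exosomes with 5 µL of 0.015% glutaraldehyde, giving 0.005%. Incubate for 15 minutes at 37°C to link assemblies before they meet SDS.
5. Quench with 1 µL of 1 M Tris-HCl, pH 8. Run SDS-PAGE, blot, and compare the ladders qualitatively.
6. If they differ, balance total protein with NM-free vesicles and repeat at 0.005% and a dose on either side, since surplus protein may use up reagent.
7. Cross-link sonicated aliquots as well, since packing inside vesicles might contribute. Distinct NM bands withstand sonication.
8. Record patterns that converge in step 6 as pointing to cross-linking efficiency. Record a difference that outlasts steps 6 and 7 as support for different assembly states.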